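A cell biologist would naturally assume that shell protein spun out of culture fluid represents non-infectious virus-like particles. Yet a mutant that builds no recognisable particles can give plenty, probably because clumped protein leaves on membrane scraps that sediment too.

My other reading concerned mouse cheek tumours. Calipers grip the surrounding muscle along with a small growth, so an almost tumour-free animal can register a respectable volume, however carefully the measurement is repeated. Both readings include something besides their namesake.

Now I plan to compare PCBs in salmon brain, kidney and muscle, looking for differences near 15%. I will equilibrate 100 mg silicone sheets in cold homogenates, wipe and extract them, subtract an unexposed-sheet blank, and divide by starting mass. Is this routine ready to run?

I too am naming a total after one contributor, so any other will inflate it. My equivalent of the scraps and muscle is absorbed lipid, with its PCBs. I could mistake unequal absorption for an organ difference.

Nor can fat content predict it. In marine mammals, on slender evidence, brain adds about 0.3% to a sheet's weight and the leaner kidney 0.6%. For salmon I can only suspect similar twofold gaps.

So it isn't ready. Imaging won't help me, but a microbalance should. I'll weigh every sheet dry, then again after exposure, wiping, a water rinse and drying. I'll divide each result by 1 + Kf, using that sheet's fractional gain, f, and the lipid/silicone partition coefficient, K (roughly 23).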